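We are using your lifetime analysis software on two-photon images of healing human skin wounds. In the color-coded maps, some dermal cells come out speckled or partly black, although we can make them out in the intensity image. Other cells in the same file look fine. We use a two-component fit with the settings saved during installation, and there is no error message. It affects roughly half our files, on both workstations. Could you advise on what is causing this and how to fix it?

Most likely, the dimmer cells fall below the saved intensity threshold, leaving pixels black, while those just above it have too few photons for a stable two-component fit and look speckled.

Compare counts in an affected cell and a good one. If they are low, increase spatial binning to 5 × 5 pixels, lower the threshold to just above background, and recalculate. Aim for several thousand photons per decay, using maximum likelihood fitting if available. If speckling persists, fit each cell as one pooled region.

If counts are already ample, widen the lifetime limits and color range, since blood or melanin can give very short lifetimes.

Save the new settings on both workstations and reprocess all files for consistency. Should neither change help, please send us an affected file and your settings.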